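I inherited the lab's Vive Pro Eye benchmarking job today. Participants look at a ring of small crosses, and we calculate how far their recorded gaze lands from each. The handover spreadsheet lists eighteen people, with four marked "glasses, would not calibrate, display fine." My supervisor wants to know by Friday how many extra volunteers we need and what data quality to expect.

I can't count those four as losses yet. Their frames may have pinned the rubber flaps to the headset lenses and blocked the illuminators. "Display fine" doesn't settle it, because the flaps only sometimes intrude on the view.

I'll rebook them, fold the flaps down during fitting, and look again once the headset is on. I'll also switch it on early so that warmth keeps fog away. I expect most to calibrate, but these fixes haven't been formally tested, so I'll estimate recruitment after the retries. I should still budget for worse accuracy and precision with glasses.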